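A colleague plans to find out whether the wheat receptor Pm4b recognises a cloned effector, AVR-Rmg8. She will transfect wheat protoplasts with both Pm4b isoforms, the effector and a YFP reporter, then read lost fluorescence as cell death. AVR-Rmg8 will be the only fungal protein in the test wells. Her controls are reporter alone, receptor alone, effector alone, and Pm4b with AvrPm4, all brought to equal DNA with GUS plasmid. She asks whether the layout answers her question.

It does. The time to distrust a receptor-plus-candidate layout is when the candidates come from mapping virulence, and the known trigger lies outside the interval, intact and expressed in virulent and avirulent strains alike. The mapped gene may then encode a suppressor. Mildew SvrPm4 is one: it causes no death with Pm4b, and its activity shows only as a reduction in the death caused by AvrPm4.

Here, however, no difference between strains needs explaining. She is asking whether one cloned protein is recognised, and the cells contain no second fungal protein that could interfere. A pairwise test measures exactly that, so wells combining two effectors would add nothing.

Her receptor-only control matters most, because transiently expressed Pm4b-V2 causes some death by itself. She should use 0.5 pmol of plasmid for each Pm4b isoform and 3 pmol each for effector and reporter. The AvrPm4 wells will show whether the receptor is working.

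She should run the plate as planned, and conclude recognition if the pair reproducibly gives less fluorescence than either receptor or effector alone.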